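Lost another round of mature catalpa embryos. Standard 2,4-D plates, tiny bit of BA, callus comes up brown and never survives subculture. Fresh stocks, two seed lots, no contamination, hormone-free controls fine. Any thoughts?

My best bet is the hormone balance. Mature Catalpa bungei embryos tend to make brown, dying callus on 2,4-D with little BA, and do better with cytokinin dominant. Healthy hormone-free controls clear the seed, sterilisation and basal medium, although they only show that the embryos can germinate.

Switch to this sequence:

1. Induce on MS with 1.5 mg/L BA and 0.2 mg/L NAA, dark at 25°C. Separate the cotyledons, hypocotyl and plumule as they emerge, and subculture every three weeks.
2. Keep the green, compact callus, since embryogenic tissue comes from it later. Move it to DKW with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days.
3. Move the resulting yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, as it is unlikely to turn embryogenic on DKW. Expect only a few embryogenic calli per hundred starting explants.

Your species or genotype may differ, so induce with 1, 1.5 and 2 mg/L BA beside your current medium. Use about 30 embryos per treatment across at least three plates, and score green, yellow and brown callus separately each week.

If browning persists, check the timing and pattern:

- If callus is brown from the outset, try less auxin or a one-week pulse.
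- If a brown halo spreads into the agar, suspect phenolics. Add 0.5 to 1 g/L PVP, and move explants to fresh medium after two or three days, then every 10 to 14 days. Avoid charcoal because it also binds your hormones.
- If callus dies only after transfer, move clumps of at least 5 mm while they are still growing, leaving them attached to the explant for the first passage.

If everything still browns, try WPM or half-strength MS, and use cotyledon and hypocotyl pieces from your healthy control seedlings. For somatic embryos, immature seed is the better fallback, and 2,4-D may still work there. Collect pods at several stages to catch the window. If you only need plants, multiplying seedling nodes on about 1 mg/L BA avoids callus altogether.

Keep a few of the brown cultures for another month, because fresh cream-coloured growth sometimes emerges from tissue that looks finished.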